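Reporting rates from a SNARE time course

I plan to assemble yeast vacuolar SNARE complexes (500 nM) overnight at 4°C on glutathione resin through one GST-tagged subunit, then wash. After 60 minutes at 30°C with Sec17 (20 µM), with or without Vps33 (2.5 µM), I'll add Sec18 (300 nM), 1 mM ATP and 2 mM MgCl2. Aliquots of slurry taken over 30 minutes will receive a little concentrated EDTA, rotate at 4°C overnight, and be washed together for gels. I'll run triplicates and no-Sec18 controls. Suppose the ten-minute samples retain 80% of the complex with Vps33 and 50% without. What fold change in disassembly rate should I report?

You should not report a fold change in disassembly rate from these samples. They show 80% versus 50% of the complex present after disassembly followed by an overnight opportunity to reassemble.

Assuming first-order loss, you would calculate ln(0.5)/ln(0.8), or roughly threefold slower disassembly with Vps33. That holds only if released subunits stay off the resin. EDTA stops Sec18 by chelating magnesium, but SNARE assembly needs neither magnesium nor ATP. Because you sample slurry and delay washing, the released subunits remain beside their GST-tagged partner, at up to a few hundred nanomolar, overnight at 4°C. These are close to the conditions you use to build the complex in the first place.

Reassembly is also unlikely to be equal in the two arms. Vps33 templates vacuolar SNARE assembly and is present in fivefold excess over the starting complex. Both reactions could have fallen to 50% or below at ten minutes, with Vps33 then restoring more overnight. Genuine protection is possible too, but these numbers cannot distinguish it. The no-Sec18 controls release nothing to reassemble, so they will not reveal the problem.

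Instead, quench each aliquot into a large volume of cold EDTA buffer, then pellet and wash immediately. Check for reassembly during the reaction itself by including excess untagged soluble competitor for the GST-tagged subunit to trap released partners. Then fit the full time courses and report the ratio of rate constants.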